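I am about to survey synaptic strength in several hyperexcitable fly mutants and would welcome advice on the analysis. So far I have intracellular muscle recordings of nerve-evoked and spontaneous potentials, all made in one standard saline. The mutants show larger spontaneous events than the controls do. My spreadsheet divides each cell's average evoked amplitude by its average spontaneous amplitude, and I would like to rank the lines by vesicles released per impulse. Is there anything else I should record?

Add a low-calcium series for every line. Your large spontaneous events may contain several vesicles, which could halve your estimates and scramble the ranking. Silencing giant events with tetrodotoxin or calcium-free saline does not reliably restore single-vesicle minis.

After measuring the usual evoked mean, V, reduce calcium until roughly 80% of shocks release nothing. Omit tetrodotoxin and keep shocks well above threshold. Try 0.14 mM first, but tune each genotype on its own, because stronger mutants may keep releasing multiple vesicles until 0.1 mM or below.

Gather around 100 correctly timed responses and plot their sizes. The first peak above zero gives the single-vesicle amplitude, q. Your spreadsheet should then use m = V/[q(1 − V/D)], with D equal to reversal potential minus resting potential. Check that resting potential and input resistance are similar in the two salines.

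Evidence for compound minis is indirect, so let each line decide. Its peak should hold steady as calcium falls further. Wherever that peak matches the line's minis, your original denominator is fine.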